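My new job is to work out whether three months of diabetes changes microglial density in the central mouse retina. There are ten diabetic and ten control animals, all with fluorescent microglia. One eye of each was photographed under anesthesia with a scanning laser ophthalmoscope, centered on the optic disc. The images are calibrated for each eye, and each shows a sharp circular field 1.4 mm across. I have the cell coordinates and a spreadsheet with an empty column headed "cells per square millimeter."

Retinal densities in diabetic animals make me want to check the denominator. With flat mounts, dissection takes off a variable amount of periphery, possibly more in diseased eyes. For a cell type that thins out toward the edge, this raises the apparent density and lowers the total. The remedy there is to compare only the disc-aligned region that survives in every specimen.

These pictures, though, came from living eyes. Nothing was cut, and every image covers the same 0.7 mm radius around the same landmark. Tissue fragility had no way to influence which area was counted, so the ordinary calculation is right.

I will divide each count by the field area, π × 0.7², or about 1.54 mm², and enter one value per mouse. Then I will plot the two sets of ten, run Welch's t-test, and give the difference with its confidence interval. I will describe the result as central retinal density, which is both what was imaged and what I was asked about.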